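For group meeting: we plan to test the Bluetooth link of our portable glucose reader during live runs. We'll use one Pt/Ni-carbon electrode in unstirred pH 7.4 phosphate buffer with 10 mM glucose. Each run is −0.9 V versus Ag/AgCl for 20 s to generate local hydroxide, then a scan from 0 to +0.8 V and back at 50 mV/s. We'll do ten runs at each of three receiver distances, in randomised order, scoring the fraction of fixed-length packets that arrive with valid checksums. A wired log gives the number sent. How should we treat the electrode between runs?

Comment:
Our electrode will probably change over thirty runs. The cathodic step makes hydrogen along with hydroxide, so bubbles may cling to the surface in unstirred buffer. Glucose oxidation products can foul platinum, and nickel cycled in phosphate may gradually lose activity. If we were measuring glucose, all of that would call for a controlled reset. Here we need to know whether any of it can alter the fraction of packets arriving intact.

The most direct route would be through the data themselves. A drifting current changes the numbers in each packet, but the length is fixed and the checksum is calculated on whatever those numbers are. Bluetooth also whitens its payload before transmission, so a flat or noisy trace should travel as well as a beautiful one. Even if the number of packets varied between runs, the wired log would give us the right denominator.

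A second route is the shared power supply. Hydrogen evolution at −0.9 V could draw appreciable current, and a sagging supply might disturb the radio. For a small electrode in neutral buffer, however, that load should be modest for a reader designed to run this sequence, and the change in load as the surface ages should be smaller still. Any interference from normal operation is part of what a live test ought to include.

That leaves carryover, since local pH and glucose concentration may not fully recover between scans. Each run lasts only 52 seconds, consumes little of the bulk glucose, and takes its place in a randomised order, so any slow drift should not systematically favour one distance. Polishing, meanwhile, could strip the catalyst, and repeated handling could shift the reader or its leads, which really can affect reception.

We will leave the electrode connected in the same solution and do nothing to it between runs. We are very confident that its condition will not affect the comparison of distances.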